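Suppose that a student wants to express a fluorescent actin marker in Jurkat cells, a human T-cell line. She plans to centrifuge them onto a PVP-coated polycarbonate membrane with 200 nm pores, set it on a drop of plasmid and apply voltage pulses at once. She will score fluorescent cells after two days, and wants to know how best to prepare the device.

**1. The usual approach is to use the membrane as supplied, since spinning presses cells against it anyway. What is the flaw?**

Spinning doesn't make surface chemistry irrelevant. INS-1 beta cells pulsed within minutes of centrifugation receive very little plasmid through bare, PVP-coated or even fibronectin-coated polycarbonate. Through alumina-coated pores they receive dramatically more.

**2. What should she prepare, and how should she run it?**

She should add about 12 nm of alumina by atomic layer deposition at 90 °C, choosing a membrane of about 0.6% porosity. Her starting conditions are a one-minute spin at 200g, 0.2 mg/ml plasmid in Milli-Q water and a 0.5 mm electrode gap. She then applies two 40-second trains of 28 V, 200 µs pulses at 40 Hz.

**3. Does the benefit carry over to T cells?**

That is unproven, so she should measure YOYO-1-labelled plasmid by flow cytometry right after pulsing, alongside the stock membrane and unpulsed cells. Expression and absolute cell counts follow at 48 hours. She should build her first device with alumina.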